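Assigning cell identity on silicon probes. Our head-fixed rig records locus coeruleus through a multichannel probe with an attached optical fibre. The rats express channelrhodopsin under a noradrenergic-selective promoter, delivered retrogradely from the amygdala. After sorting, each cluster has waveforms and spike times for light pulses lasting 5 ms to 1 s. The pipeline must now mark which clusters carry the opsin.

1. Confirm that expression is exclusively noradrenergic. These cells appear to inhibit their neighbours, so excitation points to a cell's own opsin.
2. Test counts during 1 s pulses against the second before by paired permutation. Mark consistent increases at p < 0.01, requiring unchanged waveforms to exclude artefacts.
3. Disable latency and jitter filters. They mostly select for large photocurrents, costing about a third to a half of excited clusters.
4. Validate some slow clusters by antidromic collision, because findings elsewhere are mixed and the rule may not transfer to our preparation.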